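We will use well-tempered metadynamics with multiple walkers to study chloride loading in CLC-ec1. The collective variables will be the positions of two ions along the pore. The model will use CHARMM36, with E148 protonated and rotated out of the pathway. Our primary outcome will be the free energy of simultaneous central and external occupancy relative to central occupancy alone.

The analysis will treat F357 χ1 explicitly. In umbrella calculations on this model, double occupancy is a minimum when that torsion is held near −160°, but not near −70° or when it is free in short windows. This holds although F357 coordinates through its backbone. Hills deposited only on ion positions likewise leave the torsion unbiased, so pooled walkers would mix whichever rotamers they carried.

1. We will generate two ion surfaces, with χ1 restrained at each value, and present them as conditional results.
2. Because occupancy shifts the rotamer balance, we will profile χ1 at each occupancy from both rotamers, using umbrellas 10° apart at 20 kcal/mol/rad². This serves as a consistency check, without any claim that it outperforms others.
3. As a first attempt at equilibrium weights, we will add χ1 as a collective variable and require independent runs from both rotamers to agree.
4. We will calculate F(z) = −kT ln ∫ exp[−F(z, χ1)/kT] dχ1, where z denotes the ion positions.

The primary outcome will be taken from F(z), whichever occupancy it favors.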